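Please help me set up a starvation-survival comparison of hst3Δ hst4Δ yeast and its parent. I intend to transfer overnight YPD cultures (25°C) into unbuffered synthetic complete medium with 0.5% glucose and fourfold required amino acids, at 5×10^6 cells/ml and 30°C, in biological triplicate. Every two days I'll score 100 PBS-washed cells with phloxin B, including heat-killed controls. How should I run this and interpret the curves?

It helps to picture what your cells go through. They leave YPD, warm to 30°C, and divide a few times before the glucose runs out. They then respire the ethanol they made and settle into stationary phase over the next few days, so starvation begins well after transfer.

For the mutant, those divisions are stressful. It cannot remove H3K56 acetylation, suffers spontaneous DNA damage and is temperature sensitive. Could it die before it ever starves? Some cells will, but it generally grows at 30°C, with severe failure nearer 37°C. This would only defeat the comparison if most cells died before growth stopped, which your early counts will reveal.

The cells also acidify their unbuffered medium. For that to explain a strain difference, acid stress would need to be a major killer and affect the mutant disproportionately. That is a serious concern in 2% glucose, but 0.5% yields much less acid and favours its consumption by respiration. I would record the pH, but wouldn't expect it to dominate or redesign around it.

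Run it as planned, using fresh isolates because the mutant acquires suppressors. Shake the flasks with a medium-to-flask ratio of about 1:5 and limit evaporation. Count cell density and stained cells at transfer and daily until density plateaus, probably around day two or three, then continue every two days. Stain promptly after washing, keep the staining time constant, and check that heat-killed cells are uniformly red.

Plot the unstained percentage both raw and relative to each culture's plateau value, and compare times to 50% survival. I expect the mutant to start somewhat lower and decline sooner. A lower start reflects death during growth, while a faster subsequent decline supports poorer starvation survival in this medium. Describe the outcome as dye-excluding viability, since unstained cells may not all divide again, and treat any late rebound as possible regrowth.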